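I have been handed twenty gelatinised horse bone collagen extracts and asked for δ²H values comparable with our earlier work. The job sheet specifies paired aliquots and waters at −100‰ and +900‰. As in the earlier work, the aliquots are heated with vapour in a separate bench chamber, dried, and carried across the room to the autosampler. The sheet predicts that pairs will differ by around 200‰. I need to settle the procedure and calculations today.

That prediction implies about 20% exchangeable hydrogen, within the familiar 17–25%. I would distrust it if we equilibrated at 60°C for two hours in an evacuated autosampler coupled to the analyser. There I would expect only about 6%, possibly because the samples have no chance to re-adsorb moisture.

Our samples, however, are treated in a separate chamber and carried through the room. That is offline equilibration, the kind of technique behind most of the familiar figures. I have no reason to import the online value, so I will keep the sheet's expectation and proceed normally.

1. I will weigh two 0.3–0.4 mg aliquots of each extract into silver capsules. Each run will include open keratin standards, caffeine as a non-exchanging control, and sealed reference waters.
2. I will equilibrate one batch with each water, keeping our established temperature, duration, drying and transfer time, and then analyse both as before. Consistent handling matters because the apparent fraction depends on technique.
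3. For each horse, I will calculate f = (δheavy aliquot − δlight aliquot)/(1000α), since our waters are 1000‰ apart. I will record the fractionation factor α and match it to the earlier work. With α = 1, a fraction of 17–25% corresponds to a difference of 170–250‰.
4. I will find δexchangeable = α(δwater + 1000) − 1000 and report δnon-exchangeable = (δtotal − f × δexchangeable)/(1 − f), using each sample's own f.
5. I will judge the runs by their standards and describe the offline handling in my report.

Laboratories get mixed results for collagen, so I will check the first pairs against our own records. If they fall near 200‰ and the standards behave, I will carry on with the rest.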